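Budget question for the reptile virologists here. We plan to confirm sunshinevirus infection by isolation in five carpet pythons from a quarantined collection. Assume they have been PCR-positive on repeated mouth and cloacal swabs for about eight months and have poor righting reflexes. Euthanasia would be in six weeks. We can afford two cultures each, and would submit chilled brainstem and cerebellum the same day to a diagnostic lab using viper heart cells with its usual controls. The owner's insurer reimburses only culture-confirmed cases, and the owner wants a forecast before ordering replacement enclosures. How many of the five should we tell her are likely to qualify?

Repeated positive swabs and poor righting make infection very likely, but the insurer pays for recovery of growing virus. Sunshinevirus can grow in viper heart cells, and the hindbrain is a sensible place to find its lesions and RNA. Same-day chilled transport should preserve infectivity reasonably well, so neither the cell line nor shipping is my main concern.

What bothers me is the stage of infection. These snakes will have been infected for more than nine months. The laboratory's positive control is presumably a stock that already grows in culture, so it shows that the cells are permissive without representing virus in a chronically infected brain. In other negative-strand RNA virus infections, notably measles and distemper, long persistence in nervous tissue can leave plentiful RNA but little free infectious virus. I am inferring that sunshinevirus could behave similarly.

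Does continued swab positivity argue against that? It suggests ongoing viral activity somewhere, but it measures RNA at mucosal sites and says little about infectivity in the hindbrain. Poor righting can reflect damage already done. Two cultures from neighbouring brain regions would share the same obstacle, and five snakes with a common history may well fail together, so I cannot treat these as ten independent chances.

If the activity is somewhere else, though, why not culture there? Brain might be a reasonable choice in an acute case, or if histology were enough. These snakes are eight months in, the claim depends on live virus, and the only sites with evidence of continued shedding are the mouth and cloaca.

That makes swabs worth considering, but which specimens actually grow is something that had to be tested experimentally. In pythons infected for months, brain typically yields no virus despite consistent lesions, while swabs with high qPCR loads usually do, as liver and kidney often do. This rests on few animals, so I would not promise all five.

I would start weekly combined oral-cloacal swabs in buffered saline now, freeze part of each, and rank them by qPCR together with any archived ones, since earlier loads may be higher. The best from each snake gets the first culture. Clarifying it, filtering at 0.45 µm and using antibacterial and antifungal medium should control contamination. The second culture goes to pooled, homogenised and clarified liver and kidney from necropsy, with growth confirmed by supernatant qPCR.

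The owner should expect no qualifying cases from brainstem and cerebellum, and probably three or more with the revised submission. Any enclosures that depend on the insurer's money should wait for the culture results.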